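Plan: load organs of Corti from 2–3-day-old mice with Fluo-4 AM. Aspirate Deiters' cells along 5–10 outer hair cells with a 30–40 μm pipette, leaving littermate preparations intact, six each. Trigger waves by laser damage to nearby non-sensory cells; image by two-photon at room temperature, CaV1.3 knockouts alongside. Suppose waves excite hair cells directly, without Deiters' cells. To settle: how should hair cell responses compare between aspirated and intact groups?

If waves excite hair cells directly, removing Deiters' cells should spare the response, provided that the messenger still arrives and the hair cells remain healthy.

Delivery is unlikely to be limiting. Taking ATP diffusion as roughly 300 μm² per second, crossing 20–40 μm takes around a second, comparable with waves lasting several seconds. Dilution and breakdown could weaken the signal, but a direct route must already tolerate both in intact tissue.

The dimensions of the aspiration are more serious. A neonatal outer hair cell is roughly 6–8 μm wide, and all three rows together span only about 25–30 μm. Each cell sits against a Deiters' cell, whose process is joined to the hair cell apices. A 30–40 μm opening is therefore four to six cells wide, covers all three rows, and approaches the length of the entire 40–80 μm target stretch. At equal pressure, it exerts about a hundred times the force of a 3–4 μm tip. It cannot be expected to select Deiters' cells, and will probably remove or tear the hair cells too.

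Injured survivors may leak Fluo-4 or remain depolarised and bright, leaving little room for further calcium signals. Intact littermates experience none of this damage. CaV1.3 knockouts identify the channel carrying the response, but cannot distinguish injury from loss of a relay.

As written, the aspirated group will probably show missing hair cells and reduced or absent responses even though excitation is direct, falsely suggesting that Deiters' cells are required. The remedy is to remove them individually with a pipette of roughly 3–4 μm, include sham manipulation, and confirm that the remaining hair cells have normal resting fluorescence and respond to a brief potassium depolarisation. Only then should comparable waves produce similar responses in the two groups.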